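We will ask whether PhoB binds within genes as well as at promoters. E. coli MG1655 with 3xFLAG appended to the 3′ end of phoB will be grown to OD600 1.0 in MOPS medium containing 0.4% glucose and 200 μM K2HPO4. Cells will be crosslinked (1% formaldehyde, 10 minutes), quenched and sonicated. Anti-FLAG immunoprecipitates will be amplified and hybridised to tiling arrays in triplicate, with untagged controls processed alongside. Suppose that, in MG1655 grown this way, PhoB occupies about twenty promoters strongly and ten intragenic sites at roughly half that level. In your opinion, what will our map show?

I'll follow a cell through the culture. At first it has ample phosphate and PhoB is mostly inactive. By my rough estimate, 200 μM supplies 6 mg of phosphorus per litre, enough for an OD600 of around 0.5 to 0.7 at normal cell composition. The cell then runs short while glucose remains, PhoR phosphorylates PhoB, and growth continues for a while on internal reserves. At OD600 1.0, it should be phosphate limited with PhoB on its sites.

Could it leave that state before fixation? Washing live cells in phosphate buffer could switch PhoB off within minutes, but no such step is described. With formaldehyde added directly to the culture, binding is captured while the cell is still starved, and later quenching and washing should not erase it.

Next I consider the protein itself. PhoB's DNA-binding domain is C-terminal, so it now carries a short, acidic tail near its working end. To change the answer, that tail would have to weaken binding substantially or selectively remove the intragenic sites. A flexible peptide of about two dozen residues leaves the recognition helix and receiver domain intact, and such tags are commonly tolerated. A modest affinity change is possible, but sites at half the occupancy of strong promoters are hardly marginal. The untagged control cannot test function, though comparing alkaline phosphatase induction in the two strains would cheaply check both the fusion and expression of the downstream phoR gene.

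I expect the map to show about twenty strong promoter peaks, including pstS, phoA and phoB, and about ten weaker but clear peaks within genes, all absent from the untagged control. The intragenic signals should be very roughly half as strong, since crosslinking and amplification are not strictly proportional. A site within a few hundred bases of a bound promoter may merge with its peak, but the map should correctly show that PhoB binds inside genes as well as at promoters.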